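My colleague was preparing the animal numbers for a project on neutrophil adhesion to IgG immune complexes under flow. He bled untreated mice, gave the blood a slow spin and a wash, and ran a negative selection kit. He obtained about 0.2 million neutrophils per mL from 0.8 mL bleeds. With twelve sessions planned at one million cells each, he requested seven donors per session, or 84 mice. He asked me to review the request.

The arithmetic is correct, but it rests on a yield that may be needlessly low. Mouse neutrophils frequently have platelets attached, and these complexes are probably discarded by the kit. His spin removed only the loose platelets. Depleting platelets in the living donor may give two to three times the yield. That expectation is uncertain and may vary with kit and anticoagulant, so he should request a pilot first.

1. Stain untreated blood for Ly6G and CD41. If few neutrophils carry platelets, skip depletion.
2. Otherwise, with ethical approval, give anti-GPIbα intravenously at about 2 µg/g, several hours to a day ahead. Give controls an isotype antibody. Watch any mice expressing human FcγRIIA closely, as some antiplatelet antibodies cause shock or thrombosis in them.
3. Use CD41 to establish that platelet counts have dropped by more than 90%. These animals bleed easily and need gentle handling.
4. Collect terminal blood into anticoagulant, note its volume, and count neutrophils before selection.
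5. Divide the purified count by volume for yield, and by the starting count for recovery. Recovery shows whether fewer cells were lost, even if treatment raised circulating numbers.
6. Measure platelet-bearing neutrophils before and after selection. Compare the groups for purity, viability, CD62L, CD11b and adhesion to his coating. Accept depletion if recovery improves without activation.
7. Recalculate donors as cells needed ÷ (measured yield × volume per mouse), rounding up. If yield reached 0.5 million per mL, he would need three per session, or 36 in all.

He should also budget for separate, undepleted platelet donors. Healthy mouse neutrophils can need platelets to adhere to immune complexes at around 2 dyn/cm², so he should test lower shear and a channel pre-perfused with platelets. Those platelets must express transgenic human FcγRIIA, since ordinary mouse platelets have no Fcγ receptors.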